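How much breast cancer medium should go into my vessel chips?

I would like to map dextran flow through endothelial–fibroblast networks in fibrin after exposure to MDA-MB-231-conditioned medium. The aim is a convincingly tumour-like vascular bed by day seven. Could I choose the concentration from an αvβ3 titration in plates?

Taking the brightest well is the natural first move, but it can sacrifice flow. With HCT116 medium, αvβ3 keeps increasing with dose, yet one-half or more gives extreme, unreliably perfused networks, at least by qualitative assessment. One-third gives perfusable vessels about half again as wide as controls.

Your cell line's ceiling could differ, so treat one-third as a starting point. Compare it with zero, one-half and a cell-free medium control in a few chips each. Choose a fraction that changes vessel shape while reliably passing dextran on day seven.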